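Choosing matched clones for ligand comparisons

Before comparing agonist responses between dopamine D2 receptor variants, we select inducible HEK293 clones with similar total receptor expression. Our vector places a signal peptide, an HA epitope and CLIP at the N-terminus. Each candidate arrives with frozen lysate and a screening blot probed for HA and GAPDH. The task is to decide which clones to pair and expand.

1. Base the pairing on an anti-SNAP antiserum that also binds CLIP. Anti-HA may see only the minor immature form of such fusions, despite denaturation, so clones with equal HA bands can contain very different amounts of receptor.
2. Run parental and uninduced lysates beside the candidates. These reveal nonspecific bands and leaky expression.
3. Add a culture of each variant exposed to about 6 µM tunicamycin for the whole induction. Blocking N-glycosylation swaps the upper, mature band for a lower one. Read this with anti-SNAP/CLIP, since an antibody cannot show the loss of a band it never detected.
4. Pair clones by (mature + immature) / GAPDH, using background-corrected intensities, because both forms count toward the total.
5. Record mature / (mature + immature) too, because equal totals can conceal unequal processing.
6. Confirm the chosen pairs by near-saturating radioligand binding to membranes, which measures binding-competent receptor without an antibody.
7. Approve anti-HA for later screens only if it reproduces the antiserum's pattern on the same lysates. Evidence for the failure is limited, and other constructs or antibody clones may behave well.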